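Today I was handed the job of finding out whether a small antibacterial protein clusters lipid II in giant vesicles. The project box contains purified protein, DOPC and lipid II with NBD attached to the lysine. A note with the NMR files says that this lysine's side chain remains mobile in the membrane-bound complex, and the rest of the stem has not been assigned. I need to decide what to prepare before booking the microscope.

That mobility does not clear the labelling site. A side chain can move freely while the stem's backbone is held, and a dye there could still wipe out the patches. Since I cannot show that the stem is uninvolved, I will make omega-azido lipid II, click NBD onto its tail tip and image vesicles containing about 0.4 mol%, with and without protein. A tail dye is not guaranteed harmless either. I will therefore check assembly by atomic force microscopy with 1 mol% native lipid II, including bilayers that lack it.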